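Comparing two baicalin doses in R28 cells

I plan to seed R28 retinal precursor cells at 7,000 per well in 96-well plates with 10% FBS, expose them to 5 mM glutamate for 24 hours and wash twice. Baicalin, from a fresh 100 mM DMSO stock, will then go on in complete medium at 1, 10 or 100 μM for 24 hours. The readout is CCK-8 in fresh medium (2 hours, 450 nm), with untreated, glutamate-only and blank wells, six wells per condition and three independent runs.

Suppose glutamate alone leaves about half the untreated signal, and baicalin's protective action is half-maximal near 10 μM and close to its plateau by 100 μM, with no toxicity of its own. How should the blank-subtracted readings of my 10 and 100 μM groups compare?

The 100 μM wells should read higher than the 10 μM wells, with both above glutamate alone. For a simple saturating response, 10 μM gives half of the maximum protection and 100 μM gives about 90%. If the plateau were complete rescue, that would mean roughly 75% and 95% of the untreated signal. If it were only 80% of untreated, you would see roughly 65% and 77%.

The DMSO could in principle upset this, because it rises tenfold between the two groups and your controls have none. To reverse the order or create a false dose effect, it would have to shift the signal by something like 10 to 20% of the untreated value. However, your 100 mM stock is diluted 1,000-fold at the top dose, giving 0.1% DMSO, and the 10 μM wells get only 0.01%. Effects of that size over 24 hours generally need concentrations approaching 1% or more, so the solvent is very unlikely to matter here. Reading in fresh medium also removes nearly all the baicalin before it could reduce the CCK-8 reagent directly.

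The straightforward expectation therefore holds. The 100 μM group should recover nearly twice as much of the lost signal as the 10 μM group, making its blank-subtracted absorbance roughly 1.2 to 1.3 times as high if the plateau lies in the range above.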